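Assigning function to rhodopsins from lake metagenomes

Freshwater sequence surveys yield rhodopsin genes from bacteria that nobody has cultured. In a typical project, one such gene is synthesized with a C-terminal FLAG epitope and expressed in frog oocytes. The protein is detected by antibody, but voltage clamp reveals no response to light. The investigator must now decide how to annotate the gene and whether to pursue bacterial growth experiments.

An annotation of "nonfunctional" could discard a real pump. Even a few residues added to the C terminus can extinguish photocurrent, as can a whole fluorescent protein. Inefficient transport to the oocyte surface produces the same blank record, so deleting the epitope may not be enough.

Two further constructs must therefore precede any verdict. One encodes the unmodified protein. The other begins with a leader, comprising residues 1–105 of the rat gastric H+/K+-ATPase β-subunit and the first ten residues of Coccomyxa rhodopsin. The candidate follows, then the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal. Having been established for essentially one algal pump, this arrangement is only a starting point for bacterial genes.

All versions are compared with a known pump in a shared batch of oocytes, using about 30 ng of cRNA and two to three days at 16°C with 1 µM all-trans-retinal. If none responds, an independent assay of untagged protein is required. Growth experiments should likewise use untagged protein unless the tagged form has proven activity.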